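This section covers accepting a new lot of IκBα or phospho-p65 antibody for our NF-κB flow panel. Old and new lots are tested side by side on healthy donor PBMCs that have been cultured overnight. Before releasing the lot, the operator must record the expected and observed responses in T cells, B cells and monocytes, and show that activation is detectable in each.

PMA without ionomycin switches on NF-κB in virtually all T and B cells within 30 minutes, while monocytes show no robust response. Expecting only partial T cell activation, by analogy with cytokine staining, could let a faulty run pass.

1. Prepare vehicle, 50 nM PMA and 100 ng/mL ultrapure LPS tubes. PMA tests the lymphocyte gates, and LPS tests monocytes.
2. Hold them at 37°C for 30 minutes, when both IκBα loss and p65 phosphorylation are visible.
3. Preserve the signal with ten volumes of fixative for 10 minutes at 37°C. Permeabilize in methanol-based buffer for 30 minutes on ice to admit antibodies.
4. Block and stain, including CD3, CD20 and HLA-DR because they withstand this treatment.
5. Require both lymphocyte peaks to move as a whole with PMA, and monocytes to move with LPS. If many T cells lag with both lots, investigate the PMA, temperature and fixation.
6. Set numerical limits from your own pilot, because reference data are sparse and fully shifted peaks can overlap vehicle.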